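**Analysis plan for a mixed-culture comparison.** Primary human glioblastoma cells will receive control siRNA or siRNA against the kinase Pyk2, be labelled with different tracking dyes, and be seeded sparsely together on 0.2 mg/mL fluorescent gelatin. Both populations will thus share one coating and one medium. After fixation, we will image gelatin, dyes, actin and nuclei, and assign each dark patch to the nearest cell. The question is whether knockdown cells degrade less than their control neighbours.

**Rationale.** Sharing a coverslip controls for coating quality, but it does not ensure that both populations make holes in the same way. In some primary human glioblastoma lines, cells given Pyk2 siRNA pull, fold and tear this coating. Thresholding would assign those gaps to them as digestion and could hide an inhibition. A long tear could also be assigned to a control neighbour.

**Inspection.** Before any scoring, we will view raw gelatin alongside actin for both populations and examine a cell-free coverslip. Dark spots without bright borders are typical of digestion. Sharp-edged gaps adjoining bright, bunched gelatin will be treated as suspected tears. A torn cell-free coverslip will mean recoating. If no folds or tears are present, ordinary thresholding will proceed.

**Paired scoring.** If damage occurs only with cells, an analyst with the dye channels hidden will outline tears and folds in a few fields. Using one threshold, we will calculate each population's dark area per nucleus with and without those regions, always counting nuclei in the regions scored. Because masking has not been validated and could remove the most affected cells, we will tabulate torn area and the excluded fraction of each population.

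**Interpretation.** Where both versions support the same conclusion, we will retain the usual score and note the tears. Otherwise we will report both and repeat with GM6001, a broad metalloprotease inhibitor. If it suppresses control digestion, persisting gaps will be excluded as mechanical damage. Vanishing gaps will remain ambiguous, since protease-weakened gelatin might also tear.

**Contingency.** If tearing dominates or ambiguity remains, we will first try a shorter incubation or stronger crosslinking throughout. We will reinspect the images and confirm that stimulated control cells still digest the coating. If tears and digestion still cannot be separated, the affected population will be reported as unquantifiable, and no degradation comparison will be made.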